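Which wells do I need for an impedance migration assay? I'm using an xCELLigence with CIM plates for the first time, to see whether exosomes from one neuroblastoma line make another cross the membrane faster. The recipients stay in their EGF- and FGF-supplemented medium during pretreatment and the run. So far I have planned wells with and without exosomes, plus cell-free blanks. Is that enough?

Add a pair with secretion suppressed. Your recipients' own exosomes, together with those supplements, may already saturate migration, leaving identical traces even with active donor material.

Choose a GW4869 concentration that measurably reduces vesicles per cell and stays non-toxic through pretreatment and recording. Run liposomes and donor exosomes, each with and without continuous inhibitor, at equal DMSO. Your key readout is the cell index gained with exosomes over liposomes under inhibition. A gain there shows restored migration, without establishing that untreated cells speed up. Evidence beyond spheroids is thin, so confirm by staining the migrated cells.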